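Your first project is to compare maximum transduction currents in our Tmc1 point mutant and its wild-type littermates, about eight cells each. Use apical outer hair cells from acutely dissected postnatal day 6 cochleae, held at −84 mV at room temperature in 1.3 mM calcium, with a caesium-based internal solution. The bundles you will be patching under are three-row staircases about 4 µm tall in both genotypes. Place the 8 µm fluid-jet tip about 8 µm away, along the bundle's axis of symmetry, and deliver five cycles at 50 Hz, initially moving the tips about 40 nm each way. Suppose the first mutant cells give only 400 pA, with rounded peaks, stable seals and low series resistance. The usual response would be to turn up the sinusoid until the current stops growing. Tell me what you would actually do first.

A current of 400 pA is well below the roughly 1 nA typical of wild-type cells under these conditions, but it is only a maximum if the stimulus opens all the channels. A saturating sinusoid gives a flattened, almost square response. Rounded peaks suggest that the current is still following the bundle, so I would ask whether anything else explains them or makes pushing harder unwise.

Poor clamp could shrink and smooth the response, but your series resistance is low. Assuming 5 MΩ, 400 pA produces only a 2 mV error, and with a typical 6 pF cell the filtering corner is near 5 kHz, far above 50 Hz. Stable seals argue against deteriorating recordings. Calcium at 1.3 mM partly blocks the channel, but block would not prevent the peaks from flattening.

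A badly placed jet could leave part of the bundle unstimulated. However, yours is about as wide as a typical bundle, close to it and on its symmetry axis, so I see little to gain by moving it. Unusually short or malformed mutant bundles would change what a given displacement means, but both genotypes have three rows and the same height.

Could we already be overdriving them and breaking tip links? Moving a 4 µm bundle by 40 nm tilts it only about 0.6 degrees, and saturation with a fluid jet typically takes something like 100 to 200 nm. The starting stimulus is gentle, with room to increase it. The mutant may really have fewer channels, a smaller conductance or a shifted operating range, but you need the plateau to distinguish a lower maximum from lower sensitivity.

So I would do the usual thing and turn up the sinusoid in steps until the peaks flatten and the current stops growing, using the same criterion in both genotypes. Afterwards, repeat the 40 nm stimulus once to check that damage has not imitated a plateau. I am confident that this is the right first move, though it remains open how far above 400 pA the mutant will go.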